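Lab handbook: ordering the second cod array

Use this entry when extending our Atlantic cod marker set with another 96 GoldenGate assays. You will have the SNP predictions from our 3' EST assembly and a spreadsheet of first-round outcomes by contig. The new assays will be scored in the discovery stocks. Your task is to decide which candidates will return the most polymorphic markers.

A hasty shortlist treats failed and monomorphic contigs as equally poor, losing good candidates or wasting slots.

1. Require at least four reads and a minor allele frequency above 25%, since the yields below assume this.
2. Draw first, and equally, on untried and failed contigs, changing the SNP on failed ones. Both give markers from about half their assays.
3. Expect only about a third from monomorphic contigs. The cause is unsettled, but the average ranking stands, so save them for essential genes or leftover slots.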